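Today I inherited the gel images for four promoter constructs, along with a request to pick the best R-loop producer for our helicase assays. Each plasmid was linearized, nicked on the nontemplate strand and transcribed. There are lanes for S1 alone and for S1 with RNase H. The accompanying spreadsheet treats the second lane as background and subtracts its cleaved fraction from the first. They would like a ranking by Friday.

Before I rank anything, that subtraction has to go. It assumes that DNA closes up once the RNA is gone. Here the displaced strand has a loose end and can pair with itself, probably as ordinary hairpins. RNase H then strips away the template's protection, and S1 cuts through the gap. My supposed background could hold most of the signal, giving a good producer a negative score.

I'll look in the double digests for a discrete fragment reaching from the upstream end to the nick, accompanied by a downstream smear. I need to confirm that the enzymes went in together and that unnicked and untranscribed controls show little breakage.

Could I just reverse the subtraction? No, because cutting depends on the flap staying folded as well as on hybrid abundance. I'll predict folding for each insert, though there is no established cutoff and this behavior rests on a single GC-skewed region. For the ranking itself, I'll request S9.6 supershifts without S1 and compare the shifted fractions that disappear with RNase H.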